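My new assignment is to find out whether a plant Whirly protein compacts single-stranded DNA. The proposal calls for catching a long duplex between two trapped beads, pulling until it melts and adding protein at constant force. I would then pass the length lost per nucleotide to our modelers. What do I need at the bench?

These traces come from protein meeting two strands, since the slack one stays attached after melting. With APOBEC3G at 80 pN in 50 mM NaCl, that makes the shortening roughly tenfold larger than on a genuine single strand. Whether Whirly proteins behave similarly is unsettled, so I'll start without the second strand.

I'll digest it at 50 pN using T7 DNA polymerase's exonuclease activity, restore my intended force and buffer, take a baseline and add nearly saturating protein. The modelers will get only the shortening of that remaining strand.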